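Give an E. coli suspension twice its optimal sonication energy, and the extract makes less protein. Harsh lysis may release interfering debris, which a warm incubation and another spin seem to help remove.

Yeast can be engineered to destroy a tagged protein through an auxin receptor. Very abundant receptor can leave more target than a moderate amount, possibly by occupying target and destruction machinery separately. In both cases, a necessary input becomes counterproductive.

**Exercise.**

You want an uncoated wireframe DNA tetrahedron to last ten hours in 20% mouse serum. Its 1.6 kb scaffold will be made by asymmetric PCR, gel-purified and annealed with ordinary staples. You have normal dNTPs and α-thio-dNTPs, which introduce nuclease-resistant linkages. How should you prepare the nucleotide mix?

**Solution.** You must choose the strength of a helpful treatment, and such treatments often damage something else as they intensify. The α-thio share corresponds to sonication energy or receptor level. Maximising it would give you scaffold but few durable particles, because folding fails before PCR does, perhaps through weaker base pairing.

Folding is impaired at 35% and poor at 50%. The extract has a partial rescue, but here extra staples bring no visible improvement. Survival peaks around 15–20%, so mix 160 µM normal and 40 µM α-thio nucleotide for each base. Check folding against unmodified particles by gel and microscopy, and expect about half to survive, against a quarter without modification.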